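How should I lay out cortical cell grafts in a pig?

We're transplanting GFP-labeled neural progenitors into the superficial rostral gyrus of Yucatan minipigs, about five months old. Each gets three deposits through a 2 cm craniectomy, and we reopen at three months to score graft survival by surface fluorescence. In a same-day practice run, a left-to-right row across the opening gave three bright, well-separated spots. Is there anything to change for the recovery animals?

Yes. Turn the row so it runs front to back, and move it into the medial half of the craniectomy. If the graft location is fixed, shift the craniectomy laterally instead.

Your practice run left no time for growth. Over three months, a young pig's skull remodels and the brain tilts relative to it. Expect the cortex near the midline to stay visible and the lateral cortex to end up beneath bone, along with anything grafted there. You could score a healthy graft as dead.

For the first operation, tilt the table 30–45 degrees head-up and bring end-tidal CO2 to 33–35 mmHg. That gives you space to tuck a flat, clear PDMS disk 5–10 mm under the dural edges, which keeps dura from sticking to cortex. Don't rely on absorbable collagen for this. Glue the disk to the dura, because it wanders if loose and stitches rip out.

Deliver the cells through the disk, keeping away from the sagittal sinus and its veins and leaving space for your objective. Map each deposit against the vessels and note its distance from the rim. Then fit a separate rigid polypropylene ring in the hole to slow ingrowth, and close the skin completely, as pigs rub their heads.

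When you go back in, align the map, remeasure, and start imaging medially. For any graft you can't find, follow its vessels to the edge, remove more bone laterally, resecure the disk, and look again. Only score survival once you can see the injected tissue. If everything looks cloudy, check under the disk for a new membrane, remove it, and fit a fresh disk.

This advice rests on limited observations of labeled cortex in castrated males, and no safe offset is known. Let the distances from your first pig guide the rest, and bench-test your cell needle through the silicone beforehand.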